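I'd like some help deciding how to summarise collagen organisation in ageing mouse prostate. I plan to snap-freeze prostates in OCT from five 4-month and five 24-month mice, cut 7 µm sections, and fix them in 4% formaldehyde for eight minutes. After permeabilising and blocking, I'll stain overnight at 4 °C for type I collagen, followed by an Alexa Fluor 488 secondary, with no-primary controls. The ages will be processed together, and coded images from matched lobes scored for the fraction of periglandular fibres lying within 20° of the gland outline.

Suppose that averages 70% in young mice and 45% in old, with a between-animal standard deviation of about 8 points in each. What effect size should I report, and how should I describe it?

Let's start with what frozen sectioning relies on. It works best on cohesive tissue that freezes evenly and supports itself against the blade. Prostate has fluid-filled lumens and thin walls, so we might worry that cutting drags fibres out of line. But periglandular collagen is a cross-linked network woven among smooth muscle, supported by ice during cutting and then attached to the slide. Damage usually appears as recognisable tears, folds or chatter, which we can exclude while the images are coded.

How much hidden damage would we need? Randomly oriented fibres fall within 20° of the outline 40/180 of the time, or about 22%. To get from 70% to 45%, cutting would have to randomise roughly half the fibres, selectively in old mice, while leaving the sections looking intact. Old glands may be somewhat more fragile, but that is implausible with matched lobes processed together.

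Now we do the arithmetic, with five mice per group. The difference is 25 points, and its standard error is 8 × √(2/5), or about 5.1. With eight degrees of freedom, the 95% margin is about 12 points.

So we report a 25-percentage-point reduction in aligned fibres (95% confidence interval about 13 to 37). We can add Cohen's d of about 3.1, or Hedges' g of 2.8 after small-sample correction, noting that both are imprecise. We describe periglandular type I collagen as markedly less aligned with the gland outline in old mice, though still preferentially oriented. This measures organisation and makes no claim about collagen quantity.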